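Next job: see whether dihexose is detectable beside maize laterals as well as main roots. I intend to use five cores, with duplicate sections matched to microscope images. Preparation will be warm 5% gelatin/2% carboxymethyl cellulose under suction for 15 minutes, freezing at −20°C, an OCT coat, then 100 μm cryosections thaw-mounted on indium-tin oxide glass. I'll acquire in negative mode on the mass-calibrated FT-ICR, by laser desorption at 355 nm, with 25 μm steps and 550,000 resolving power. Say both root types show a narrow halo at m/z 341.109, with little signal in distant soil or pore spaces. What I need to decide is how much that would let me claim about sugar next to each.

The ion at m/z 341.109 fits deprotonated C12H22O11, and the calibrated instrument should separate it from nearly all soil interferences. It cannot distinguish sucrose from maltose or other isomers, so dihexose is the right label.

One concern is that carboxymethyl cellulose, OCT or the slide supplies the ion. Cellulose fragments could in principle share that formula, but to explain the result they would have to appear selectively around roots. The medium fills pore spaces, where little signal is seen, and its absence from distant soil also argues against mineral-assisted ionisation of the medium. OCT is an outer coat of unrelated polymers, and the slide underlies everything. These sources are therefore unlikely.

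A second concern is movement during preparation. Fifteen minutes in warm liquid allows sugar to diffuse roughly a few hundred micrometres in soil, and thaw-mounting can release some from cut tissue. Wholesale redistribution should give broad smears and signal in the medium-filled pores, which a narrow halo with nearly empty pores argues against. Short-range movement remains possible and matters for halo width or secretion claims, but much less for detection.

The result, if consistent across cores and lying outside the root boundary in the microscope images, would support the claim that dihexose is detectable and locally enriched beside both laterals and main roots in these sections, most plausibly originating from the roots. It would not establish concentrations, exact gradient widths in living soil, active exudation as opposed to leakage, or which root type releases more.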